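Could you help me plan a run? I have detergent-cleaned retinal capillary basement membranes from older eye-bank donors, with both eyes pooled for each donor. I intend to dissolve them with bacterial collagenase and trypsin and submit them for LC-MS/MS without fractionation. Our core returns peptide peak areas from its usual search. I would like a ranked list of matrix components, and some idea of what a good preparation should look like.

Keep the whole digest, and expect collagen IV to be one of your biggest signals, at around an eighth to a fifth of matrix area.

You might assume it would drop below perlecan or the nidogens, since the core's search will overlook collagenase-cut helical fragments. However, losing coverage need not mean losing most of the signal. The NC1 domains resist collagenase and probably supply intense peptides, although that explanation has not been tested.

1. Take up each donor's washed membranes in 150 µL PBS with 50 µL of 1,000 U/mL collagenase. Leave them at 37°C for 24 hours.
2. Retain all the liquid, because it holds the released protein. Reduce, alkylate and add trypsin overnight.
3. Spin the tube and check under a microscope that nothing is left undissolved. You need both enzymes to achieve this.
4. Desalt everything. Budget for a few tens of micrograms of peptide, and request three injections of 2 µg.
5. Have the core use ordinary trypsin specificity and quantify by peak area.
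6. Remove cellular proteins, whose carryover is erratic. Divide each matrix protein's area by the matrix total and multiply by 100. List chains separately and summed by family.

A good preparation shows strong collagen IV, an α1:α2 ratio close to 2:1, and comparable laminin α5, β2 and γ1. Use your replicate scatter to decide how close is enough. Laminins may well come first. If collagen IV sits down near nidogen, check for incomplete dissolution and inspect the NC1 peaks before blaming collagenase. Do not infer odd trimers from absent collagen IV α5 or low collagen I α2.

The evidence behind my range is narrow, so check it on your first preparations. Describe your ranking as one of signal, since actual collagen content could be higher. If you later need more identifications, add gel fractionation.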